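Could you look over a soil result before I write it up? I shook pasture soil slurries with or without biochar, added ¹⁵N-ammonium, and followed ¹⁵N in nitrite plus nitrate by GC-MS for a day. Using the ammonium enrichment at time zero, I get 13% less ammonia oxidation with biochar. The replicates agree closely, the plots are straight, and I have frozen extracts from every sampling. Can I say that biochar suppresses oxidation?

Not yet. If biochar speeds mineralization, unlabeled ammonium dilutes your tracer faster, which could produce the whole 13%. Replicates share that error, and the plots can stay straight.

Thaw the extracts and measure ammonium's ¹⁵N fraction at every sampling. Divide each slurry's ¹⁵N product accumulation rate by its time-averaged fraction. Alternatively, repeat both treatments with parallel ¹⁵NO₂⁻ slurries, estimating oxidation from the inflow of unlabeled nitrite, provided the label lost from nitrite turns up in nitrate. Claim suppression only if the decrease survives one of these checks.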